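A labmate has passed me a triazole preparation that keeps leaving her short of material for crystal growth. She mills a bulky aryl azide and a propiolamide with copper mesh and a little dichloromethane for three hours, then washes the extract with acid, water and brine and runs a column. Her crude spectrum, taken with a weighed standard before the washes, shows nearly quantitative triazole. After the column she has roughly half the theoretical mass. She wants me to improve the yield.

My first thought is about the mesh. Hindered partners can react sluggishly on it, and when a few hours leave plenty of alkyne behind, an equivalent of sodium ascorbate and a 6–8 h run are worth trying, however unnecessary a reductant looks beside copper metal.

That remedy only helps when product has failed to form. Her standard shows that almost all the expected triazole is present before the first wash. The copper has done its job, so I will leave the milling alone and trace the loss through purification in the normal way.

On the next batch I will save every aqueous layer and assay a known fraction of the organic phase after each wash. If the amount drops at the acid step, I will neutralize that layer and back-extract it. If everything reaches the column, I will check for precipitation during loading, examine the late fractions and flush with a more polar eluent. A two-dimensional TLC will help reveal decomposition on silica. Then I will change whichever step is losing her compound.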